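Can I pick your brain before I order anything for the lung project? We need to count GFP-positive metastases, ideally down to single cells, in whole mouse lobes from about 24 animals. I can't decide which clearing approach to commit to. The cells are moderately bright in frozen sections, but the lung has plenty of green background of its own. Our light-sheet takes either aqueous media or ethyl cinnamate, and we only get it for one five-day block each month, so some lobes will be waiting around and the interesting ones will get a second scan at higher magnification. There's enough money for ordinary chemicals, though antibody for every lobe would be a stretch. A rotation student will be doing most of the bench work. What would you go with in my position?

I'd go with CUBIC and native GFP, clearing in batches timed to each microscope block. It's cheap, forgiving for a student and removes blood pigment well. Ethyl cinnamate is quicker, but moderate GFP may fade with dehydration and storage, putting your single cells and rescans at risk.

Perfuse with PBS through the right ventricle, inflate with 4% PFA and fix overnight at 4 °C. Keep waiting lobes cold and dark in PBS with 0.02% azide. About ten days before imaging, give them a day in half-strength CUBIC-L, four or five days in full strength at 37 °C, a day of PBS washes, then a day in half-strength CUBIC-R+ and two in full strength at room temperature. A gentle vacuum early on removes trapped air.

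GFP also fades with waiting and rescanning in aqueous media, so try 1% (w/w) EDTP (Quadrol, not EDTA) in the matching solution, any mounting gel and the imaging bath. It's cheap and can brighten GFP and slow fading. Its benefit in lung and CUBIC-R+ is uncertain, so first compare slices with and without it over five days.

Record a red autofluorescence channel too, since background usually appears in both channels and GFP mainly in green. Reserve day five for rescans, and return any lobes held until next month to PBS.

Before ordering in bulk, try one positive and one tumour-free lobe, checking for single cells at the centre against frozen sections from the same animals. If they're lost in the background, switch to far-red anti-GFP staining and ethyl cinnamate, which gives better contrast and keeps for months. Staining the same single lobe from every animal would contain the cost.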